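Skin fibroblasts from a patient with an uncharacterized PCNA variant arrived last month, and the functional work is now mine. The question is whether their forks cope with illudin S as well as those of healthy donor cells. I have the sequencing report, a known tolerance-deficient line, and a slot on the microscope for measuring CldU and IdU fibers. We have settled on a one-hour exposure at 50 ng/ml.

I could wrongly call this variant harmless by labeling too soon. Cells have to activate illudin S, and the slowdown emerges over the hours following washout. So I will record the baseline with CldU first, treat, wash, and hold the cultures in fresh medium for three hours before an equally long IdU pulse.

That separates the colors, which I accept because catching the defect matters more. I will compare their median lengths without pairing tracks. The interval is only lightly tested, so I will check zero, one and three hours using the deficient line and donor cells.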